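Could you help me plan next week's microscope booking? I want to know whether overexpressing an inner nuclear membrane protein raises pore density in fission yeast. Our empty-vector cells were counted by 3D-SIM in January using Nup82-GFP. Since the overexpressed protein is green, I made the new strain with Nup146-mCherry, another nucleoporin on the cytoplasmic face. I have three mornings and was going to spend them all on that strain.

Make an empty-vector Nup146-mCherry strain first, even if that delays the booking. January's numbers cannot be your reference, because changing the marker can shift counts by itself, however closely location or brightness match.

Each morning, image fresh cultures of that control and the overexpressor, plus the old Nup82-GFP strain to measure the offset. Keep cell cycle stage and detection settings constant. Divide each overexpressing nucleus's spots per surface area by that morning's Nup146-mCherry control mean. Ratios consistently above one across replicates would support an increase.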